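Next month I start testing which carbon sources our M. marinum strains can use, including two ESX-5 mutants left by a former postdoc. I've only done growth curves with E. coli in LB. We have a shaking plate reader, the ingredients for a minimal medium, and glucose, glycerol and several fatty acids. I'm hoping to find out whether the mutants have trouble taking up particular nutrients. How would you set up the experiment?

I'd compare growth on one carbon source at a time, but first check how the mutants were made. ESX-5 is normally essential in M. marinum, so core mutants may lack the lipid PDIM, carry the porin MspA or be otherwise leaky, which can mask uptake defects. Use matched parents and complemented strains.

Even if PDIM is normal, compare all three on triplicate lawns with discs of 200 µg ampicillin plus 25 µg clavulanic acid. Larger inhibition zones in both mutant and complemented strain suggest a leaky background, so limit your conclusions to that background.

1. Grow precultures in 7H9 with ADC at 30°C to mid-log phase, usually several days. Wash twice and starve overnight without carbon.
2. Use minimal medium with 0.05% tyloxapol, since Tween 80 supplies oleate. Leave out ADC and OADC.
3. Add 0.2% glucose, 0.2% glycerol or fatty acid. Try long-chain fatty acids at 50 to 200 µM on fatty-acid-free BSA, as they can be toxic, and replenish them if growth is slight.
4. Inoculate 200 µl wells at OD600 0.05, using three independent cultures. Include blanks, no-carbon controls with BSA, and fatty acid plus glycerol to reveal toxicity.
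5. Shake at 30°C for 7 to 14 days, sealing the plate and filling outer wells with water. Compare growth rates and yields.

Pilot this with wild type, and switch to 10 ml flask cultures if clumping spoils the readings. A substrate-specific defect that complementation rescues is your lead, but confirm it with a short labelled-substrate uptake assay, because growth also depends on metabolism.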